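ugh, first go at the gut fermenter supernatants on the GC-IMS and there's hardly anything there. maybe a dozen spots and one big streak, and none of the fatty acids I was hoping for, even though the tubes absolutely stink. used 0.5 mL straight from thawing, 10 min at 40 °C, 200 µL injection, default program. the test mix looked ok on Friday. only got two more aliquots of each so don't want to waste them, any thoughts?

Most likely it's pH. In near neutral supernatant, the fatty acids are ionised and stay in the liquid, though your nose still catches traces. Your mild incubation won't have helped, and the streak could be ammonia hogging the charge, which acidifying also fixes.

Leave the aliquots frozen and practise on spare effluent, or medium spiked with about 10 mM each of acetate, propionate and butyrate. Put 0.5 mL in a 20 mL vial with 0.2 g NaCl, and add phosphoric acid to pH 2, working out the volume on a spare because the medium is buffered. Do this in a hood, as hydrogen sulfide may come off, and cap immediately. Try 15 minutes at 60 °C with 500 µL injected, and extend the run to 30 minutes with a higher final flow, since the default may miss late acids.

Run that alongside an unacidified vial and acidified standards in water, with blanks between. If the standards fail too, look at the program and rerun the test mix. If the streak survives acidification, suspect ethanol and dilute fivefold.

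Once it works, use one aliquot of each. If the acids stay weak, or you need solid concentrations, save the last for GC-FID or HPLC, which measure them better.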